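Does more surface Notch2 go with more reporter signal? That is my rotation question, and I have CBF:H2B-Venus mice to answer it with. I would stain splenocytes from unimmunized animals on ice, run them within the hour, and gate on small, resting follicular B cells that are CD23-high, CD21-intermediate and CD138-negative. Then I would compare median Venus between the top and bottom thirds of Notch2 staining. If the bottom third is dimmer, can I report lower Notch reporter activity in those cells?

Your gate contains resting follicular cells straight from the spleen, so yes, the ordinary reading holds.

People hesitate over this mouse because of two other populations. About half of its marginal zone B cells are Venus-dim while carrying high levels of the Notch target Hes1. In LPS cultures, cells further along toward plasma cells are more often dim, even among cells that have divided equally often. Work on those samples calls for matching division number and differentiation stage and measuring an endogenous target.

Follicular cells show no comparable dimming ex vivo. Your CD21 and CD23 gates leave out marginal zone cells, and an hour on ice allows neither rounds of division nor plasma cell differentiation. Whether differentiation removes Venus, stops its production or favors cells that were already dim, it is not taking place in either of your groups.

Take the median Venus of each third, compare the two as a pair within each mouse, and report a consistently lower median as lower Notch reporter activity.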